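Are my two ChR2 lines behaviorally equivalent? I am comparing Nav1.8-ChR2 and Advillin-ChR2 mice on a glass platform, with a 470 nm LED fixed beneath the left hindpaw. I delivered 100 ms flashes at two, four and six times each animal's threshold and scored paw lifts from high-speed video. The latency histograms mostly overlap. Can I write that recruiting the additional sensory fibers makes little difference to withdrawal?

You can say that only about flashes. Sudden light synchronizes afferents, so lines that look alike can diverge when intensity rises gradually. Give each mouse at least seven identical 15 s linear ramps, counterbalanced with pulses, stopping at withdrawal. Try a slope that makes the faster line respond in 1–2 s. Compare each animal's median latency and SD/mean across lines, because erratic timing within a mouse may be the difference. Keep nonresponses as censored observations. Few lines have been examined this way, so test yours before concluding either way.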